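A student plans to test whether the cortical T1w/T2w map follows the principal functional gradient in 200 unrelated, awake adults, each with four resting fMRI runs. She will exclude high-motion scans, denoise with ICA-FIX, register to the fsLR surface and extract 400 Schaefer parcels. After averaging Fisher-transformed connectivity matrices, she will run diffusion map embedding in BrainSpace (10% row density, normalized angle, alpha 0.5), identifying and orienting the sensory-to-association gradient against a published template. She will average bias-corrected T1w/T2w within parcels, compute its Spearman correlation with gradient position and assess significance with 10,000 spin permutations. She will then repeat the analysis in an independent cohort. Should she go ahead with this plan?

Two smooth cortical maps can correlate by chance, because neighbouring parcels are not independent observations. An ordinary test across 400 parcels would therefore overstate the evidence, but the spin permutations address this by preserving spatial structure while breaking alignment. Spins are imperfect, since spherical projection distorts distances and the medial wall needs handling. That would matter most for a borderline result and does not undermine the design.

The embedding could also return an axis with an arbitrary sign, or place the sensory-to-association pattern second rather than first. Identifying and orienting it against a published template resolves both issues without consulting T1w/T2w, so the choice is not circular. The stated embedding settings are conventional, and averaging four runs from 200 people should yield a stable connectivity matrix. Because there is one group embedding, individual gradients need no alignment.

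Shared artefact is another possibility. Motion can alter connectivity, but exclusions and ICA-FIX address it. Transmit field variation can leave broad trends in T1w/T2w, but the maps are bias-corrected, and any remainder would have to mimic a distributed pattern spanning separate visual, somatomotor and association territories to create the relationship. It is more likely to shift the coefficient modestly. The independent cohort adds a check against peculiarities of the sample.

Finally, T1w/T2w is not a pure myelin measure, and agreement between group maps says little about causation or individuals. Neither limit affects the stated question, which is only whether one map follows the other. Spearman correlation suits that question without assuming linearity, and a negative value would be expected if association cortex lies at the positive end.

None of these risks appears large enough to require a change, and confidence in the design is high. She should go ahead as planned.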